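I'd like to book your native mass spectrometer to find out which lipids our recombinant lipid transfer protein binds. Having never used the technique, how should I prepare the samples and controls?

The main job is getting clean protein into a volatile buffer without losing its lipids. For a soluble protein, I'd do this:

1. Prepare about 50 µL at 20 to 50 µM, ideally after gel filtration. Avoid detergents, which displace lipids, and keep out glycerol and PEG.
2. On the day, exchange into 200 mM ammonium acetate at about pH 7, using two successive spin desalting columns. Keep it on ice, and expect to spray at 2 to 10 µM. Check beforehand that it stays soluble.
3. Bring the protein as purified, since it may already carry lipids from the expression host, plus a little to denature for the lipid-free mass.
4. To test candidates, incubate with liposomes or a one to fivefold molar excess of lipid from ethanol, keeping solvent below 2%. Remove liposomes before spraying. If the pocket is already full, delipidate first with Lipidex or hydrophobic beads.
5. Include a buffer blank, a solvent-only sample, a known ligand if available, and a pocket mutant or unrelated protein to reveal nonspecific adducts.

Mass shifts suggest which lipids are bound, but identification needs fragmentation or LC-MS of a lipid extract, so save about 100 µg. To find physiological ligands, incubate with lipids from the relevant tissue and repurify.

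When booking, send the exact construct sequence, expression host and buffer. Half a day is a sensible first session.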